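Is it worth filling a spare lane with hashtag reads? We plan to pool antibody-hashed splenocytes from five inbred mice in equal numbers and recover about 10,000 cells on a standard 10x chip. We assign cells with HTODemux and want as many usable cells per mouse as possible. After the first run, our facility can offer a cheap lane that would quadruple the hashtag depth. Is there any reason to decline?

Yes, it could cost you cells. With CellPlex-labelled lung tumour cells, HTODemux and GMM-Demux discard ever more singlets as doublets beyond an optimal depth. Whether your splenocytes follow suit is something to test.

Subsample the first run to 1%, 10%, 50% and 100% of hashtag reads. On identical barcodes, run HTODemux and either deMULTIplex2 or demux_tags. If HTODemux's doublet fraction keeps rising while the other plateaus, switch. You would do that whether or not background crossing a per-tag threshold turns out to be responsible.

Genotypes won't separate mice of one inbred strain, so estimate doublets as D × (1 − Σp²), where p is each mouse's share and D is 0.8% per 1,000 recovered cells. Yours is 8% × 0.8 = 6.4%, although the truth can be more than double that.

After switching, look for implausibly few doublets or lots of unassigned cells. Don't assume hashSolo or hashedDrops would do as well: the former can miss most doublets, and the latter's defaults can leave most noisy singlets unassigned.

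Decline the lane unless assignments are still getting better between 50% and 100%.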